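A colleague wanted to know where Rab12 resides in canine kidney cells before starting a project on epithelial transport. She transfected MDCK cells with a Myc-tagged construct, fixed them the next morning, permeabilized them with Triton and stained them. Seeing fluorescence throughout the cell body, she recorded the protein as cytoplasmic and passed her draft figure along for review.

Most people would next move the tag, but overexpressed Rab12 tagged at either end leaves a soluble excess that fixation locks over any Golgi signal. Her Triton came too late to clear it. She should treat unfixed cells with 40 µg/mL digitonin in acetate buffer for 5 minutes on ice, rinse away the cytosol, and then fix. Success varies between laboratories, so she should compare treated and untreated coverslips, confirming that soluble GFP leaves the cytoplasm while a Golgi marker keeps its shape. The figure should wait until then.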